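A pool of salty water can sit beneath the detergent layer when drugs are extracted from plasma at high salt. Decanting leaves it behind, so it is measured as extract, and replicates may agree closely on the inflated volume. Repetition cannot correct a measurement whose boundary encloses two different things.

The following problem comes from microscopy.

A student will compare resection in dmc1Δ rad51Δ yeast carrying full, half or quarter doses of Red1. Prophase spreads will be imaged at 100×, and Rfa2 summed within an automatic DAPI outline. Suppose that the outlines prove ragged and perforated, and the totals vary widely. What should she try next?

Filling and expanding the outlines might steady the numbers, but would enclose the equivalent of the salty pool. DAPI-poor gaps can hold large RPA clumps, which form even in rad50S cells that cannot resect their breaks. Lowering Red1 favours clumps, much as adding salt favours the extra layer, so low-dose strains would receive too much credit for resection.

Whole-nucleus Rfa2 is unsafe however reproducible it becomes. She should leave the holes open, stain rad50S controls for each dosage, and use them to define clumps by area and low DAPI. She should then score clumps apart from chromosomal foci and tracks, check that strain differences survive changes in the cutoffs, and measure tract length on a hotspot Southern blot.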